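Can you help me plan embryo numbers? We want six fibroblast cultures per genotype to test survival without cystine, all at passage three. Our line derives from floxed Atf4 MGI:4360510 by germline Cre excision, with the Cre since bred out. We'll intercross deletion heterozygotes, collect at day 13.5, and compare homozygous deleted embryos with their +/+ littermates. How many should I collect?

Culture age often confounds these assays, but you've matched the passages. The line's origin made me check whether your baseline is itself modified, since a control that mimics the treatment shrinks the measured effect. In red cell assays, for instance, buffer alone can cause lysis that added protein probably protects against, so subtracting it hides weak activity.

The original allele has been found null without Cre, because its cassette disrupts the first splice donor. Anyone using it as a control needs junction sequences and an induced-protein comparison with wild types. But the cassette can only harm controls that carry it, and your +/+ embryos inherit two unmodified copies.

Plan as usual, then. Each homozygous class should make up about a quarter, so 24 embryos give six of each on average. Collect around 36 to allow for chance and losses, and treat each embryo's culture as one replicate.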